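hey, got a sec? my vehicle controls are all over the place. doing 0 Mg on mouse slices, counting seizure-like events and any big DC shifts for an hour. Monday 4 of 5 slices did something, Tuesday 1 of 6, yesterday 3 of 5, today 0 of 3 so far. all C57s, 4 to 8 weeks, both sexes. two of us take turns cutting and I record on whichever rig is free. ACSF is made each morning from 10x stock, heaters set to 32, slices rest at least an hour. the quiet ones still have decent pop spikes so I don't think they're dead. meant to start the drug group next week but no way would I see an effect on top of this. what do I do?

I'd hold the drug group for a week and stick to one rig. My first suspect is a difference in bath temperature, flow or chamber type, though your counts could also be chance around an overall rate of 40%. Either way, you need a higher rate.

Sort your 19 slices by rig, cutter, slice level and age, then work through these:

1. Measure temperature at the slice on both rigs, since a heater set to 32 can deliver 28. Aim for 32 to 34 °C, at 5 to 6 mL/min if submerged.

2. Compare the chambers. If submerged, use one with a mesh and flow above and below the slice. With flow only on top, mouse slices tend to give fewer events, especially the big DC shifts (spreading depolarizations), probably because they get less oxygen.

3. Have one person cut 400 µm ventral horizontal slices with entorhinal cortex attached. Good pop spikes don't prove that the seizure circuit is intact.

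4. Narrow the age to four to five weeks, as younger tissue tends to seize more readily.

5. Check that your 10x stock is magnesium-free, and time the hour from when the solution reaches the bath.

If the rigs look different, run slices from one mouse on both at once. If you're still below roughly 70% after three mice, raise potassium to 5 mM throughout.

For the drug study, run vehicle and drug on randomly assigned slices from every mouse, so bad days hit both groups. Score seizures and DC shifts separately, since slices with spreading depolarizations tend to have fewer seizures. If you're testing suppression, washing the drug onto already active slices, with vehicle time controls, sidesteps the quiet ones.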